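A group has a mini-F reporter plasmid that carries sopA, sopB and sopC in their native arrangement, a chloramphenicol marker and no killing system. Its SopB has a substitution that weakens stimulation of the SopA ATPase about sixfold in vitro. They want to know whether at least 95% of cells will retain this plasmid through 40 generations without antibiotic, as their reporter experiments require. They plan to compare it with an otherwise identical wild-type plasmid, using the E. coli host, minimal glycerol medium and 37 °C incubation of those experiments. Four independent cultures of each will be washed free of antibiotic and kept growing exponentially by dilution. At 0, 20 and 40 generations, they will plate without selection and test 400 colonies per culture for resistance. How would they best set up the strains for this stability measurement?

Retaining the plasmid in 95% of cells after 40 generations allows a loss of only about 0.13% per generation. Mini-F has very few copies in slowly growing cells. If four copies were distributed randomly at division, about one daughter in sixteen would receive none, roughly fifty times the permitted rate. Partition must therefore work well, and I cannot tell from a sixfold biochemical defect whether it will, since ATPase stimulation need not translate proportionally into segregation. The direct measurement is needed.

Where should the wild-type comparison plasmid be? In the same cell, the two would share replication control and partition machinery, displacing one another, while wild-type SopB could complement the mutant. In a mixed culture, their identical markers would make them indistinguishable on plates. Separate cultures, as planned, avoid both difficulties. Using the reporter experiments' own host and medium also preserves the copy number and growth rate that matter.

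Plasmid-free cells may grow faster and inflate the apparent loss rate. That would complicate a claim about segregation errors per division, but the group wants the fraction still carrying the reporter, and the same overgrowth would occur in their real experiments. With no killing system, cells that lose the plasmid survive to be counted. Loss during colony growth should matter little, because a colony founded by a carrier will ordinarily retain enough resistant cells to score positive.

The sampling also looks adequate. At 95% retention, 400 colonies include about twenty sensitive ones, giving a standard error near 1.1 percentage points, or about half that across four agreeing cultures. A result within a point or so of the threshold would be ambiguous, but 99% and 90% would be easily distinguished. The first plating establishes the starting fraction.

I would put each plasmid separately into the intended host, start each culture from its own colony under chloramphenicol, then wash and proceed exactly as proposed. I am confident in that design without further strain engineering, whichever way the mutant turns out.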